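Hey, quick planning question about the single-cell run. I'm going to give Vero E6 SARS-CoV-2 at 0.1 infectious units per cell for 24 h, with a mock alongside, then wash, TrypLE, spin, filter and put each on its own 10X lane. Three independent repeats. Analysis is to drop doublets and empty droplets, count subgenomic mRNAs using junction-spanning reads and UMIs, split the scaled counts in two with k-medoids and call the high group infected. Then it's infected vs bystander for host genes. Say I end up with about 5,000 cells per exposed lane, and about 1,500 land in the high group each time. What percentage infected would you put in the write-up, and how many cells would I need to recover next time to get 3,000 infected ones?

The thing I'd wonder about is whether stray viral RNA or missed junctions could blur the split. By 24 h, though, productively infected Vero E6 cells are packed with subgenomic mRNA, typically orders of magnitude above the washed-cell background, so even partial detection should separate them. A few just-infected cells will score as bystanders, which shouldn't move the figure much. Exceeding the roughly 10% initially infected also makes sense, since the virus has had time to spread.

I'd report about 30% infected (1,500/5,000), as classified by subgenomic RNA, with the range across your three repeats. For 3,000 infected cells under the same conditions, recover about 10,000 exposed cells after filtering.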